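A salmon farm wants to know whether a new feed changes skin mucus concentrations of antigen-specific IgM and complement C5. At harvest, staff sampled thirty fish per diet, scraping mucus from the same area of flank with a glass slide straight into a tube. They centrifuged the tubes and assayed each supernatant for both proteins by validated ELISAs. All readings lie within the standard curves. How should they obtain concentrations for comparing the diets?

Most people would read both proteins off their standard curves and correct for dilution. To see whether that works, follow the sample: reading = mucus concentration × fraction recovered ÷ dilution factor. When mucus is soaked into wipes, gauze or cotton, the material can retain each protein differently. That fraction must then be measured against absorbent-free aliquots, and a material chosen per protein. This mucus went from slide to tube, so the absorbent loss is zero. Hence concentration = reading × dilution factor. Calculate both proteins that way and compare the diets as usual.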